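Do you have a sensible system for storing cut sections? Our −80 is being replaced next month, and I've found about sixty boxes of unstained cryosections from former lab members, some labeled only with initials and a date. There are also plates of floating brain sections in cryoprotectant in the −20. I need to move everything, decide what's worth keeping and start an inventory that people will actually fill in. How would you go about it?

I'd sort before the move, inventory by box, and keep only what can be traced to an animal and an experiment. Sections of unknown genotype or treatment are only good for practice.

1. Book backup freezer space now. Let the new unit hold temperature for a day or two, with its alarm tested, before loading.
2. Work through a few boxes at a time on dry ice, with a second person typing. Give each a permanent number, photograph its label and note roughly how many slides it holds. Ordinary labels fall off cold boxes, so use ones made for frozen surfaces and put a penciled card inside.
3. Match initials and dates against notebooks and animal records. Send the photos to former members and your PI with a two-week deadline.
4. Keep anything supporting current work or a recent paper, plus identifiable tissue that would be hard to replace. Save a box or two of the rest for training, and discard the remainder once the PI agrees. Before relying on an old batch, test a slide with a dependable antibody.
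5. Seal keepers in bags with desiccant and move them on dry ice into assigned rack positions.
6. Leave the floating sections at −20, where cryoprotectant stays liquid and they keep for years. Top up low wells, reseal the plates and discard dried or moldy sections. Transfer valuable series to screw-cap tubes of cryoprotectant, since plates spill and lids get swapped.

For the inventory, use one shared spreadsheet with a row per box or plate. Require only number, location, owner's full name, date, animal IDs, tissue, genotype or treatment, fixation and notebook reference. If everyone already uses an electronic notebook with an inventory, use that instead.

To get it filled in, put a QR code to the sheet on the freezer and supply prenumbered empty boxes that already have rows. Then make handing over boxes part of leaving the lab.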